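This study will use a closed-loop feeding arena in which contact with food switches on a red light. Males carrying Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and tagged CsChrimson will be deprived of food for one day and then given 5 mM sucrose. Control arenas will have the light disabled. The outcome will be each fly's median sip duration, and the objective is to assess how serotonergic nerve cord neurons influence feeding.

We will interpret the light effect according to the cells that express the channel. Besides cord neurons, this genotype labels a few brain cells in the posterior lateral protocerebrum (PLP) and the lateral subesophageal group (SEL), whose position resembles that of sugar-responsive neurons. Triggering light on contact controls timing but still illuminates these cells, so a cord-only conclusion would be unsupported. We will document expression in brains and cords of the tested genotype. Because this design does not separate the groups, any sip lengthening will be reported for the cord, SEL and PLP population collectively.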